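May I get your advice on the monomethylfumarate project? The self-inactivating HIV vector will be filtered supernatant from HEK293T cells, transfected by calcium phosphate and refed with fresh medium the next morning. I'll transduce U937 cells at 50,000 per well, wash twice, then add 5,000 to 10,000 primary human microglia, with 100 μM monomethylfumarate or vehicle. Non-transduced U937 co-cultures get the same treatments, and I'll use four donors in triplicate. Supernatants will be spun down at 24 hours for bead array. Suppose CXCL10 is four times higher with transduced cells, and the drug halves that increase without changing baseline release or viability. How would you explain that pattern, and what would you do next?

Let's put the numbers on the board. We set non-transduced co-cultures at 1, with or without drug. Transduced co-cultures give 4, and halving the increase brings them to 2.5. Now we ask what else differs between those wells.

Only the transduced cells meet producer supernatant, so could leftover calcium phosphate be the stimulus? It would have to persist through the medium change, filtration and two washes, after which we transfer only about a tenth of the U937 cells. Those washes alone should dilute free material roughly a hundredfold or more. A fourfold CXCL10 response to what remains is unlikely, and the same dilution argues against soluble HEK293T products acting directly on microglia.

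Material taken up by U937 cells, such as vesicles or residual plasmid DNA, would survive washing and could contribute alongside vector particles. That limits how precisely we can name the trigger, although incoming vector nucleic acids are a natural candidate. It doesn't undermine the drug comparison, because both arms receive the same transduced cells, and treatment starts after vector exposure.

Could the drug simply leave fewer functioning cells? We would need to lose nearly 40% of total output that way within a day, which fits poorly with unchanged viability and baseline release, especially as primary microglia barely divide.

So we read the pattern as vector-exposed monocytic cells provoking an innate, probably interferon-related CXCL10 response in the co-culture, with monomethylfumarate suppressing the induced part by about half. Nrf2 activation or reduced NF-κB signalling could explain that, but neither is shown yet. Next we would find the responding cell, using monocultures, conditioned-medium transfer and separate drug pretreatment of each partner. Supernatant from producers transfected without the packaging plasmid, plus a reverse transcriptase inhibitor arm, would narrow down the trigger. We would then run a dose response with interferon receptor blockade and Nrf2 target measurements to explore the mechanism.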